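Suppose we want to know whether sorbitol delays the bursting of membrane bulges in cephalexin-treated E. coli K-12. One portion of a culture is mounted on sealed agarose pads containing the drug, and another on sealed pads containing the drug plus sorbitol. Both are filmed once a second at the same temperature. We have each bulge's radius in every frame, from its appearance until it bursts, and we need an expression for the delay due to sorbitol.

A hasty result would overcredit sorbitol if perfused cells were compared with pads, because flow can detach bulges, which stop growing and persist. Here both groups sit on sealed pads without flow, so direct comparison holds.

Tension equals pR/2, for turgor pressure p and radius R, so growth carries each bulge toward rupture. Its lifetime is therefore T = t(rupture) − t(onset), with onset fixed at R = 0.2 μm. Only sorbitol differs between groups, giving delay = median T(sorbitol) − median T(plain). Bootstrap the interval, since lifetimes are roughly exponential.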